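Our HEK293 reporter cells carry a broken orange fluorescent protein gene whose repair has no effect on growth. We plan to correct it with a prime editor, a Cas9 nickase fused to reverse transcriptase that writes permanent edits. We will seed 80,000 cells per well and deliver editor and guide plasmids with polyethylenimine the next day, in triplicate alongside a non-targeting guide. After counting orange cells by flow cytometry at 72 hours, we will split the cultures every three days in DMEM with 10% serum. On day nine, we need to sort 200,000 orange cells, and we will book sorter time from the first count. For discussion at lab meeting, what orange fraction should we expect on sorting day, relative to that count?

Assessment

Because the edit is permanent and harmless, it is tempting to carry the 72-hour fraction straight through to day nine. That requires orange cells to multiply as fast as their neighbours, and the first count to reflect the true amount of editing.

The count could be inflated by autofluorescence from stressed cells, but your non-targeting wells receive the same treatment and will set that background. It could instead be too low, since editing continues while plasmid remains and the protein takes time to mature. That should add some orange cells after day three, although the gain will fade as division dilutes the plasmids.

Equal growth is harder to assume. The repair is neutral, but the repaired cells are mostly those that took up the most polyethylenimine and DNA and made the most of a very large editor. That burden can slow division or kill cells, while neighbours that took up little carry on growing. A falling orange fraction would then look like loss of the edit even though no edit had reverted. Your non-targeting wells cannot reveal this, because their burdened cells never turn orange.

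For illustration, if unburdened cells double every 24 hours, they expand 64-fold over those six days. If orange cells average 30 hours, they expand about 28-fold, and a starting fraction of 20% becomes about 10%. Splitting removes both kinds in proportion and keeps the faster cells growing, so it preserves their advantage. Even after the edited cells recover, they do not regain the lost share.

I would tell the meeting to expect a lower fraction on day nine, with about half the first count as a planning figure. I am moderately confident of the direction and much less sure of the size, since late editing could offset some decline. Book sorter time and grow enough cells for a threefold drop, then recount at the day-six split to adjust the booking for your 200,000 cells.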